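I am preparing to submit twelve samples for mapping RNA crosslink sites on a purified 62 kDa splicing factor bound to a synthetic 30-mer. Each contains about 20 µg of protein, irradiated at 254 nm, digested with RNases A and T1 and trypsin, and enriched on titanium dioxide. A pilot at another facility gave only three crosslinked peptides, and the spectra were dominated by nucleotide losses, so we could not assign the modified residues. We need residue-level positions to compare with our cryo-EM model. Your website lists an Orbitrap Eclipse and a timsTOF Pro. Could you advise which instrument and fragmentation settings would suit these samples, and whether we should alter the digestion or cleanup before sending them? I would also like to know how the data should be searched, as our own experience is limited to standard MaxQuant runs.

I would use the Orbitrap Eclipse, because it offers flexible HCD and, if ETD is fitted, EThcD, which can preserve the RNA adduct while fragmenting the peptide. Please send one or two samples first, as three identifications suggests a yield problem as well.

1. Check crosslinking by gel shift or labeled RNA before committing the rest, and include an unirradiated control.
2. Shorten the RNA adducts, since longer ones dominate fragmentation. Add nuclease P1 and Benzonase to the A/T1 digestion, with 1 to 2 mM magnesium for Benzonase, aiming for one or two nucleotides. Already enriched samples can be redigested and desalted.
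3. Desalt on C18 before titanium dioxide to remove competing free nucleotides. Avoid phosphatase, which undermines enrichment, and acidify the alkaline eluate promptly. If the binding region is rich in lysine and arginine, digest a parallel aliquot with chymotrypsin.
4. For acquisition, I would start with a 60 to 90 minute gradient, 120,000 MS1 and 30,000 MS2 resolution, 120 to 250 ms injection times, and stepped HCD around 25, 30 and 35%. Scanning from m/z 100 captures nucleobase marker ions. A second injection would target candidates of charge 3+ or higher by EThcD, with about 25% supplemental activation.
5. Search with NuXL in OpenMS or Proteome Discoverer, since standard MaxQuant searches handle these fragment losses poorly. Use its UV RNA preset, your construct plus contaminants and decoys, up to three nucleotides, three missed cleavages, and tolerances of 10 ppm for precursors and 20 ppm for fragments. FragPipe with mass offsets is a useful alternative.

Filter at 1% FDR, but inspect every site manually, as error estimates are unreliable with so few matches. Assign a residue only when fragment ions bracket it, and otherwise map the short candidate stretch onto your model. UV favors uridines and certain amino acids, so a missing crosslink is not evidence against a contact.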